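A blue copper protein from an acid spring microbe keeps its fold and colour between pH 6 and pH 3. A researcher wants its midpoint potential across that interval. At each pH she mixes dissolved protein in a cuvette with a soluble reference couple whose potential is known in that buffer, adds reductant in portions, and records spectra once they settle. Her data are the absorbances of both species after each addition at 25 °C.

First ask whether the evidence for stability applies to the protein as measured. When a protein is adsorbed on an electrode, an acid step can inactivate it irreversibly even though it stays folded in solution, apparently because the surface distorts it. Such work requires fresh films and recovery tests. Here the protein exchanges electrons with a dissolved reagent and is observed with light. The solution evidence therefore applies directly, and the standard equilibrium analysis can proceed.

1. Convert the spectra to fractions. Absorbances add, so separate the protein's contribution from the reference's using their individual spectra. By Beer's law, the protein's oxidised fraction is f = (A − Ared)/(Aox − Ared), where Aox and Ared are its fully oxidised and fully reduced absorbances, corrected for dilution. Obtain the reference's oxidised fraction, g, in the same way.

2. Write the Nernst equation for each couple, in millivolts with base-ten logarithms. For the one-electron copper site, E = Em + 59 log[f/(1 − f)]. For a reference transferring n electrons, E = Eref + (59/n) log[g/(1 − g)].

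3. Equate them, since at equilibrium both experience the same solution potential. Rearranging gives log[f/(1 − f)] = (Eref − Em)/59 + (1/n) log[g/(1 − g)].

4. Plot the protein's logarithmic term against the reference's. Use points where both fractions lie between about 0.1 and 0.9, because small absorbance errors become large near the endpoints. The line should have slope 1/n.

5. Read the intercept, b, and calculate Em = Eref − 59b, using the reference potential for that particular buffer.

6. Repeat for each pH and plot Em against pH. A flat region indicates no net proton uptake on reduction, while a fall of 59 mV per unit indicates one proton per electron.

She can report these as solution midpoint potentials across the whole interval, including pH 3.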